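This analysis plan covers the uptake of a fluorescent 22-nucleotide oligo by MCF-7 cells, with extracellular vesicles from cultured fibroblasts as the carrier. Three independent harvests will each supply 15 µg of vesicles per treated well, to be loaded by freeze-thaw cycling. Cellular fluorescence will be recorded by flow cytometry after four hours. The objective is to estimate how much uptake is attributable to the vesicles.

The primary outcome will be the fluorescence of washed cells given the complete loading mixture minus that of cells given oligo alone, calculated for each harvest. Both arms will contain identical buffer and 4 µM total oligo (1 nmol in 250 µL). Post-loading ultracentrifugation will be omitted because even one round can almost abolish vesicle-associated signal from this little material, producing a false negative. As that risk has limited supporting evidence, a purified arm may be added, but only after bead-capture measurements before and after cleanup confirm adequate recovery.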